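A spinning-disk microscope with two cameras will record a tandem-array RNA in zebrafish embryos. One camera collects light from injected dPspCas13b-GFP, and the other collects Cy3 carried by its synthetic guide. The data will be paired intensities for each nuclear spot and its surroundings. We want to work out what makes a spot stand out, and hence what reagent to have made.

Most people would attach Cy3 wherever synthesis is easiest. But contrast is roughly target-bound protein divided by diffuse background, and binding requires both spacer pairing and recognition of the direct repeat. If dye prevents recognition, the numerator vanishes while everything still fluoresces. This may explain why Cy3 on the repeat can abolish labeling, although evidence is limited. Therefore keep the repeat native and put dye or stabilizing chemistry on the free spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d. Order 5′-Cy3-spacer-repeat-3′-OH, and check for improved GFP contrast against unmodified guide.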